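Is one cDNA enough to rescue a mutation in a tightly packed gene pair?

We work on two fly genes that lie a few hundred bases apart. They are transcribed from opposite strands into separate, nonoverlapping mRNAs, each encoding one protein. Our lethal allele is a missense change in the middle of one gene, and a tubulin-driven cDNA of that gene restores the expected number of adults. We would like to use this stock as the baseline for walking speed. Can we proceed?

Yes, go ahead with the single cDNA and the usual validation.

A second gene belongs in the construct by default when both proteins are translated from one message. There, a point mutation can reduce both, and replacing just one may restore survival while leaving the animals impaired. Your genes make separate, nonoverlapping messages, so that route to depletion is absent. Proximity alone is no reason to add the neighbor.

Put the rescued stock into the same genetic background as your wild type. Score all emerging adults for visible defects before choosing any for tracking. Then compare walking speed with wild type, matching age, sex, temperature and time of day, since survival alone does not show that the cDNA supports normal movement. Also compare zero, one and two transgene copies in wild type, with controls for the insertion site, to check that tubulin-driven expression is tolerated.

If morphology and speed are normal and the dose you use does no harm, you have your baseline.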